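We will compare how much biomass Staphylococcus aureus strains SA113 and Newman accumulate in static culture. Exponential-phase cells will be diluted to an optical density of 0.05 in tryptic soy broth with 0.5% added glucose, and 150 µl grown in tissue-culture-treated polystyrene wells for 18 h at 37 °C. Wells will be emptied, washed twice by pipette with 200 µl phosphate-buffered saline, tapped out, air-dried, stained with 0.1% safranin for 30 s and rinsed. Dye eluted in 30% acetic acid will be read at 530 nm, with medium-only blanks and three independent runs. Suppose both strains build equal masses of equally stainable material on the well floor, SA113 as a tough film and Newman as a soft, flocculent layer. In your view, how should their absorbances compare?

Safranin reports only the material still attached after the wells have been emptied, washed and tapped out, so the reading depends on both biomass and resistance to shear. A tough film largely survives those steps, whereas a soft, flocculent layer readily breaks up and leaves with the liquid.

SA113 should therefore read higher than Newman despite their equal starting masses, and Newman will probably vary more between wells. Blanks and independent runs cannot correct this strain-specific loss. To compare accumulation, resuspend the whole contents of parallel unwashed wells and measure dry mass or protein from the pelleted material, sampling the overlying broth separately to estimate planktonic growth. Report the safranin result as wash-resistant biomass.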